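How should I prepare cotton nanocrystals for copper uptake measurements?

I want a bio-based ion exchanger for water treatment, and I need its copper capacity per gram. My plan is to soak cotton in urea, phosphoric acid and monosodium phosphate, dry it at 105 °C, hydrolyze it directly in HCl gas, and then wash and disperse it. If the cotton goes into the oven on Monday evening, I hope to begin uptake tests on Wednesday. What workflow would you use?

Cure the cotton for a full 72 hours at 105 °C before it sees any HCl, and postpone the uptake tests. Unwashed cotton from an abbreviated cure with this mixture goes black practically on contact with the gas at room temperature. You cannot undo that, so saving two days can cost you the whole batch of sorbent.

1. Mix cellulose, phosphoric acid, monosodium phosphate and urea in water at a molar ratio of 1:0.5:0.5:4.7, counting the cellulose as anhydroglucose units. For 16.2 g of dry cotton, that means 4.9 g of phosphoric acid on a pure basis, 6.0 g of anhydrous monosodium phosphate and 28.2 g of urea.

2. Heat it at 105 °C from Monday evening until Thursday evening, venting the fumes. This is the step that matters most. The cotton will look dry long before then, but urea decomposes slowly and you cannot see it in a white solid.

3. Leave it in even when the surface turns light brown. A complete cure gives that tint over a colorless interior, and the acid adds little to it.

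4. Blend the solid, unwashed, and let it pick up moisture from the air, since the hydrolysis needs some water. About 6.5 wt% of the whole mixture works.

5. Expose it to 1.1 bar HCl for four hours at room temperature, in equipment built for corrosive gas.

6. Wash out the acid and soluble salts, disperse the product and determine its solids content.

7. Equilibrate a known dry mass m with a volume V of copper solution at controlled pH, separate the solid, and measure the dissolved copper. Uptake is q = (C₀ − Cₑ)V/m, where C₀ and Cₑ are the initial and equilibrium concentrations. Repeat at rising concentrations to find the capacity.

You may be tempted to rinse an overnight batch and keep your Wednesday slot, but prewashing isn't established as a substitute for the long cure. Hydrolyze on Friday and start the copper work the following week.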